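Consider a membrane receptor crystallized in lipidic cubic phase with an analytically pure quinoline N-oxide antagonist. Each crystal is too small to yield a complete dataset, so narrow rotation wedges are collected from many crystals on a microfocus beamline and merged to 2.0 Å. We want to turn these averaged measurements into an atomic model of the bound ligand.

Diffraction averages the molecules present during exposure, whatever the stock contained. Limited evidence suggests irradiation can move this oxygen onto carbon. For a converted fraction f, ignoring oxygen loss,

ρ = (1 − f)ρ(N-oxide) + fρ(2-quinolone).

Subtracting the N-oxide model leaves f[ρ(2-quinolone) − ρ(N-oxide)]. The rings nearly cancel, so overall fit stays good, leaving a hole at the old oxygen and a peak about 2.6 Å away.

Therefore, omit ligand and site waters, orient the ring, and locate the oxygen. Refine both candidates identically and deposit the supported species, naming the compound added. Mixtures require density at both sites. Ambiguous maps warrant the supplied compound, with a caveat.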